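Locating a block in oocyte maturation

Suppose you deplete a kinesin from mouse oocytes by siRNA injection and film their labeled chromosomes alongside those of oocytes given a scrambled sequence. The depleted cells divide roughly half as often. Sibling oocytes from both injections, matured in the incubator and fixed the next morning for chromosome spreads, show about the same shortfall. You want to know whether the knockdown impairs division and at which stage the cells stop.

A treatment can sensitize oocytes to imaging, so an arrest seen only in movies needs checking in unfilmed treated and control cells. Here the incubator siblings already show a defect of similar size, so filming does not explain it and no further groups are needed.

Proceed with the ordinary comparison. Report the control proportion dividing minus the depleted proportion, with a confidence interval, and check consistency across batches. Attribute the deficit to the knockdown, then time nuclear envelope breakdown, chromosome alignment and anaphase onset in the movies to locate the block.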